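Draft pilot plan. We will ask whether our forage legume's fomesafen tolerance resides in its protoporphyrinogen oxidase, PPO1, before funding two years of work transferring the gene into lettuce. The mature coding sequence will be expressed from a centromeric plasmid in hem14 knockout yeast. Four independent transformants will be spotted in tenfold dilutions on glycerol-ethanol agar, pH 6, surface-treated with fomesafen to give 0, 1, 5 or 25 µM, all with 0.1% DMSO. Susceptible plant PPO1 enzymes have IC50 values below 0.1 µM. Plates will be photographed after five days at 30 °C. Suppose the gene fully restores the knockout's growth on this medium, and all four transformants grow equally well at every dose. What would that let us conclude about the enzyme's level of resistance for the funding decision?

The tempting reading is that growth at 25 µM, against IC50 values below 0.1 µM, means more than 250-fold resistance. Could the yeast be growing without the enzyme? That is unlikely, since respiration on glycerol and ethanol requires heme and the gene is what restores growth. Four independent transformants make a chance suppressor implausible, DMSO is matched, and the dilution series should reveal any substantial growth defect.

But if the lettuce turned out susceptible two years from now, what would I have taken on trust? It would be that these plates can inhibit a susceptible PPO inside yeast, and nothing in the design shows that. The IC50 values describe inhibitor at the enzyme, whereas 25 µM is a nominal concentration in agar. Fomesafen is an acid with a pKa of roughly 3, so it is almost entirely anionic at pH 6 and may enter poorly. Yeast also has effective drug efflux pumps. Even a centromeric plasmid might supply enough spare enzyme to hide considerable inhibition. I don't know that any of these applies, but each could make susceptible and resistant enzymes give identical photographs.

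Higher doses would leave the same ambiguity if growth persisted, and the empty vector strain cannot report on exposure because it doesn't grow anyway. I need a susceptible plant PPO1, ideally lettuce's own, in the same vector and strain. If it complements similarly but fails at low doses while the legume strain grows, that supports relative resistance, provided the legume protein isn't simply more abundant. If both grow throughout, the assay is uninformative and inhibition must be measured directly in extracts.

I am confident that the pilot as drafted would show only that the gene encodes a functional PPO, with no level of resistance established, even as a lower bound. I would hold the funding decision until that susceptible control has been run on the same plates, with protein levels compared.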